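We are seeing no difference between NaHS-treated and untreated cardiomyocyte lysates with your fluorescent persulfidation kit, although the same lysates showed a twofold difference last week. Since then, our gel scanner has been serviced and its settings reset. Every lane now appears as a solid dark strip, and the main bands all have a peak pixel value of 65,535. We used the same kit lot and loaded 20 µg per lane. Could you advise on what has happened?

Your scans are saturated, almost certainly because the reset increased the detector gain or exposure. A value of 65,535 is the maximum a 16-bit image can record, so bands of different brightness read the same and your twofold difference is hidden. Nothing here suggests a problem with the kit or lysates.

Please rescan the gel as follows:

- Restore last week's settings, which may be in the original image's metadata, and confirm that the laser and filter match the dye.
- Lower the PMT voltage in steps of 50 to 100 V, or shorten the exposure, until the brightest band peaks at about 30,000 to 45,000.
- Scan treated and untreated lanes together, and check any loading control channel for saturation too.
- Quantify the raw 16-bit file, subtracting background and normalizing to total protein.

The saturated images cannot be rescued by adjusting contrast. If the gel has dried or the bands have diffused, rerun the remaining labeled samples at 20 µg per lane. Should it still saturate at low gain, ask the engineer to check the filters and calibration.

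Servicing can change sensitivity, so compare treated/untreated ratios between weeks instead of absolute intensities, and save the working settings as a named preset.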